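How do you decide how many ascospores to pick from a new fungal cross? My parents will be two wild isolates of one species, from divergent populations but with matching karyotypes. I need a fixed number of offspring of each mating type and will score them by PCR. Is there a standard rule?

Doubling the target is the usual move, but matching karyotypes don't guarantee 1:1. Trichoderma reesei RutC30 × A2 produces just a quarter or so MAT1-2, possibly through lineage differences, though that is untested.

Find your own ratio. Collect all germlings from a few plates and genotype roughly 100, plus the parents. For each type, use the observed proportion if its 95% binomial interval misses 50%, or the interval's bottom end if it spans 50%. Divide each target by its proportion, take the larger answer, and pick that many plus a margin for chance.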